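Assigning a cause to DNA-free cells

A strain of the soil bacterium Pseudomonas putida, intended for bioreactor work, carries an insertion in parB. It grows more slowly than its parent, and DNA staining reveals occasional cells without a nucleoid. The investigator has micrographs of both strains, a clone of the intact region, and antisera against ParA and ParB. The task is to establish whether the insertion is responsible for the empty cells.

Plan to replace the damaged allele with wild-type sequence at its own locus. Use a suicide vector carrying sacB, isolate a single-crossover integrant, and select the second crossover on sucrose. Verify by PCR and sequencing that no vector, duplication or insertion remains.

Stopping at the integrant is tempting, especially when a blot shows normal amounts of ParA and ParB. In Pseudomonas aeruginosa, however, such a strain can still segregate chromosomes badly and move poorly. Subtle errors in protein balance may be responsible. The evidence is limited to one allele in one background, so keep your integrant to see how P. putida behaves.

Sample parent, mutant, integrant and repaired strain in one medium at the same growth phase. About 1,000 cells will reveal a defect of a few percent, but a claim of full rescue needs at least 5,000. Blot both proteins, examine ParB foci, and score motility independently.

Recovery after repair assigns the defect to the replaced region, although effects on ParA or neighboring genes remain possible. Persistent defects after verified repair suggest a mutation elsewhere.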